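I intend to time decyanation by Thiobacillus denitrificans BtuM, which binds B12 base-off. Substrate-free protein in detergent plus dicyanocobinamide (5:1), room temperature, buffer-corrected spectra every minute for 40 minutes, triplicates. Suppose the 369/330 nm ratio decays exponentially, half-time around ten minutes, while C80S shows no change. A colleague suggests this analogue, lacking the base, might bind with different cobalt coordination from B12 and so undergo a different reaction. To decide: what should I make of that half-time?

The missing piece is dimethylbenzimidazole, and BtuM binds B12 base-off, so that base is not a cobalt ligand in the complex anyway. Cobinamide keeps the same corrin ring and cobalt, with a second, exchangeable cyanide where the base would sit. Once cysteine takes that position, both substrates should have the same coordination, leaving little reason to expect different chemistry. The unchanging C80S spectrum also ties the reaction to Cys80 and argues against spontaneous decay in detergent. I will fit each replicate to a single exponential and report Cys80-dependent decyanation of cobinamide, with an apparent half-time of about ten minutes (roughly 0.07 per minute) at room temperature. It is a sound model for the B12 reaction.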